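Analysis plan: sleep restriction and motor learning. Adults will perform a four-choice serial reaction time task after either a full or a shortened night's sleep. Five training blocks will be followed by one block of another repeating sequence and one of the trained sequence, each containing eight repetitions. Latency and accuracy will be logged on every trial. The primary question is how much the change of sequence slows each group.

The conventional contrast would be the entire transfer block minus its neighbours. It probably understates slowing, since adaptation begins within two or three repetitions and readjustment inflates the return block.

We will therefore plot median correct latency by repetition. Our primary outcome will be the first two transfer repetitions minus the last two training repetitions. Adaptation (early minus late transfer, less the equivalent training difference) and recovery will be reported separately. Because these windows are unvalidated, we will also report the whole-block contrast, preferring it if latency stays level throughout transfer.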